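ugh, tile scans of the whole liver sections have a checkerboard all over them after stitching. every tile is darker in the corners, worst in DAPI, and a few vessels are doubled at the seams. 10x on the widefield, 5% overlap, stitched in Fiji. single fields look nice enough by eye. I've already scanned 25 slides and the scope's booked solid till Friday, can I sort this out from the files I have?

Yes, very likely, provided you kept the individual tiles. The checkerboard is uneven illumination, which is correctable, and the doubled vessels are alignment errors, probably because 5% overlap gives the stitcher little to match. Fix the shading first, since that also helps alignment.

Install BaSiC in Fiji and, working on copies, load the raw tiles as one stack per channel. Estimate a flat field for each channel separately, using a hundred or more mostly tissue-filled tiles pooled from slides scanned with the same settings. Start with flat field only and leave baseline drift correction off. The result should be a smooth gradient, so add more varied tiles if you can see vessels or lobules in it. Apply the same profiles across all matching slides. If BaSiC struggles, take a median projection of those tiles, blur it heavily, normalize it to a mean of one and divide each tile by it in 32-bit, subtracting the camera offset from both first.

Then rerun Grid/Collection stitching with Compute overlap ticked, subpixel accuracy and linear blending, starting from the stage coordinates if you have them. Keep channels together so they share positions. If vessels still double, check the grid order and pixel size, then try MIST, which models stage movement and copes better with featureless overlaps. Doubling that persists only near tile corners suggests lens distortion, and you may need to exclude those seams from measurements.

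Get one bad slide right before batching the other 24. For cell counts or vessel measurements, you can also analyze the corrected tiles directly, trimming the overlap to avoid double counting.

If you only saved mosaics, check the original microscope files, which often still contain the tiles. Without them, the doubling can't be reliably undone and I'd rescan. Either way, use Friday to capture a flat field for each channel from a uniform fluorescent slide, and redo any stubborn sections at 10 to 15% overlap.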